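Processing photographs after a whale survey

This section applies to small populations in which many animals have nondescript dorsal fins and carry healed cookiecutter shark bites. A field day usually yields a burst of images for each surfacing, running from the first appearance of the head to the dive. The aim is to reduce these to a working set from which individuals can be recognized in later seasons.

1. Retain every image with readable features, including angled, distant, and partial views. Bite depressions can be easier to see obliquely, so the customary broadside rule risks missed matches and duplicate identities. Retain clear images of unmarked whales as well, so that they remain represented.
2. Arrange images by surfacing, then by whale. Pick the best for each body region, side, and angle, since different angles can reveal different scars.
3. Grade body marks by summing focus (1, 4, or 9) and contrast (1, 3, or 9), because these govern legibility. Excellent is 2–4, good is 5–7, fair is 10, and poor is at least 12.
4. Grade fins separately, because outlines foreshorten. To that sum add 1, 2, or 9 for increasing obliqueness, and 1 or 8 for a whole or obstructed fin. The bands become 4–6, 7–9, 10–11, and at least 12. Never delete scar images on this score.
5. Log view, mark type, location, and scar count to allow searching. To limit false matches, require two examiners, a conspicuous feature, and multiple marks for plain-finned whales.
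6. Rematch a sample without its oblique images to learn what they contribute, as their benefit remains unmeasured.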